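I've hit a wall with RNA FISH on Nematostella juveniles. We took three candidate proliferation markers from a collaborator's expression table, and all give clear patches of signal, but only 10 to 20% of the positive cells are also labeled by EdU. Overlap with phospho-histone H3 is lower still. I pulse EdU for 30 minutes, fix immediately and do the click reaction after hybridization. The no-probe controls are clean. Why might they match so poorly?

My best bet is that your markers aren't specific to S phase. A 30-minute pulse catches only cells replicating at that moment, and phospho-H3 marks an even shorter window, so real proliferation markers could give these numbers. First compare the EdU fraction in FISH-positive cells with that in their negative neighbors, since clear enrichment would be encouraging.

- If the genes are expressed throughout the cycle or mainly in G2, longer labeling should raise the overlap substantially. Compare 30 minutes with 6 and 24 hours, starting around 50 to 100 µM EdU.
- They may mark recently born, differentiating cells, such as cnidocytes, which would also suit the patches. These accumulate EdU too, so add a pulse with 4, 24 and 48 hour chases. Overlap peaking early suggests G2, while a late rise suggests progeny.
- EdU labeling may be low overall. Proliferation drops sharply in unfed juveniles, so label about a day after feeding. Click some siblings without FISH to see whether hybridization costs you signal, and use fresh ascorbate.
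- The probes may be sticking to gland cells or cnidocytes, which no-probe controls can't reveal. Run a sense or irrelevant probe.

If it's still unclear, do double FISH with PCNA or an MCM gene, and ask how the table was made, because enrichment in growing tissue needn't mean expression in dividing cells.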